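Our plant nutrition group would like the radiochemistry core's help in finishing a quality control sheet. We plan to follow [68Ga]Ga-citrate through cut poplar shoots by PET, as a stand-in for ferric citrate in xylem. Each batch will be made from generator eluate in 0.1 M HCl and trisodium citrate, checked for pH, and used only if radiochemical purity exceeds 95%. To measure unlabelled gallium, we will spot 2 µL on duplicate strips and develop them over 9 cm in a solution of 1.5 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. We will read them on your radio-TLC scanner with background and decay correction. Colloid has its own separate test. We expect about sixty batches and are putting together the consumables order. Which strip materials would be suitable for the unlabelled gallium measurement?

Your mobile phase works out to about 0.11 M acetate and 0.10 M acetic acid, so it is a buffer near pH 4.7. There I expect gallium citrate to remain anionic and travel near the front. Unlabelled gallium is held only weakly by acetate and should tend to hydrolyse and stick near the origin, provided the strip offers a surface that binds it.

That makes me think about how little gallium there is. Even a megabecquerel of gallium-68 is only about ten femtomoles, so overloading is no concern, but sparse binding sites or trace impurities in the strip can decide where it goes. Citrate at tens of millimolar would put tens of nanomoles in the same spot. That excess should travel with the complex and help protect it, although a strongly binding surface could still strip some gallium away and fail a good batch.

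The candidates I would weigh are silica-impregnated glass fibre, cellulose chromatography paper and conventional silica plates. The glass fibre material, sold as iTLC-SG, offers silanol groups to retain free gallium with only brief contact for the complex. Paper such as Whatman No. 1 may also work, but it binds more weakly, so I see more risk of gallium acetate streaking forward and being counted as product, although results differ between labs on whether this happens on paper. With a 95% limit, a batch containing 8% free gallium would pass if half of it strayed into the product region. Conventional plates offer more surface and longer contact, so there I would worry about product trailing backward.

Speed is a smaller consideration. A 9 cm run should take around ten minutes or less on iTLC-SG and perhaps twenty to thirty on the others. With a 68 minute half-life, that costs roughly a tenth versus a quarter of the activity, leaving plenty to scan either way. Colloid will also stay at the origin, but your separate test accounts for it.

I would choose iTLC-SG and allow about 200 strips, covering 120 for duplicates plus controls and repeats. I am fairly confident in it, but before placing the full order I would run citrate-free eluate brought to the batch pH alongside a finished preparation, to confirm that the first stays at the origin and the second moves well clear.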